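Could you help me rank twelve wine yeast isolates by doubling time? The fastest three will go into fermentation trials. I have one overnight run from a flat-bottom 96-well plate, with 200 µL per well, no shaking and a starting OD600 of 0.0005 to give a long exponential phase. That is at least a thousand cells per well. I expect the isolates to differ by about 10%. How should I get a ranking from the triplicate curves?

Rerun the plate before ranking. So few cells settle into separate microcolonies, and OD then depends on where they lie relative to the beam. That scatter could reorder your isolates, although founder counts predict only 3% error.

Start log-phase cells near a spectrophotometer OD600 of 0.01, keeping 200 µL and no shaking. That density is only a starting point, so try several, with four wells each. Choose the lowest giving overlapping curves and a continuous lawn after a day. Then grow all twelve at that density, fit ln(blanked OD) against time during exponential growth, and rank by ln(2)/slope.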